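Centrifuging blood is supposed to clear out cells before the plasma lipid sphingosine 1-phosphate is measured. Gentle spins leave platelets, which inflate the result. Moderate spins remove most of them, but long, hard spins raise it slightly again, possibly because compressed red cells leak. In general, intensifying the cure for one problem can introduce another.

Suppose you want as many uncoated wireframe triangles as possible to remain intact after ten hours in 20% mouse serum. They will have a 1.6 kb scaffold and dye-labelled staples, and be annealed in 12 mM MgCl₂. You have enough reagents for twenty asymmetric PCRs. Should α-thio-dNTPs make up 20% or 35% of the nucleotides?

This is also a choice of how far to take a remedy, and the pattern matches although the mechanisms differ.

| Plasma | Origami |
|---|---|
| Spin intensity | Thio share |
| Leftover platelets | Nuclease-sensitive linkages |
| Possible red cell leakage | Misfolding, perhaps from weaker pairing |

The higher share sounds safer, but can leave you fewer particles. The analogy cannot locate the turning point, which has to be learned.

For small wireframes it lies near 15–20%, where ten-hour survival rises from about a quarter to just over half. At 35%, some scaffold stays unfolded and only about two-fifths survive. Extra staples offer no visible rescue there, and at 50% folding is poor even though PCR works. Choose 20%, mixing 160 µM normal with 40 µM α-thio nucleotide for each base, and confirm folding by microscopy.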